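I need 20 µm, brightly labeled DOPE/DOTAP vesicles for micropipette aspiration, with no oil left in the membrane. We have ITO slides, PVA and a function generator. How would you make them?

I would electroform them on ITO in sucrose, which avoids both oil and polymer contamination. Start with 1:1 DOPE/DOTAP and only 0.2 to 0.5 mol% rhodamine-PE or DiI. That is plenty bright, whereas several percent of dye can change the mechanics and destabilize a mixture already inclined toward nonlamellar phases.

Spread about 10 µL of 1 mg/mL lipid in chloroform over 2 to 3 cm² of each clean slide and dry under vacuum for one to two hours. Assemble with a 1 to 2 mm spacer and fill with 200 mM sucrose. Apply a 10 Hz sine wave at about 1 to 1.5 V RMS for two hours at room temperature, protected from light, then 3 to 5 Hz for 20 minutes to detach the vesicles. Run DOPC alongside, because your mixture is difficult and the control separates equipment faults from composition problems.

If you need the fusogenic recipe with about 5 mol% dye, swell near 3 °C for three hours instead, because that mixture can form connections between bilayers at room temperature. Step the voltage up between runs, checking that you still get 20 µm vesicles. Once formed, they can be handled at room temperature.

Harvest with a wide-bore tip and dilute into glucose about 5 to 10% higher in osmolarity, so the vesicles sink and have enough slack to aspirate. Avoid salt and especially phosphate, which encourage aggregation and collapse. Sizes will vary, so pick 20 µm vesicles with no internal membranes or tubes, and use them that day.

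If the yield is poor even with a thinner film, switch to PVA. Spread 5% (w/v) PVA thinly on a coverslip, dry it at 50 °C for 30 minutes, add the lipid, remove the solvent under vacuum and swell in sucrose for 30 to 60 minutes. Residual polymer can affect mechanics, so compare DOPC made both ways. If both methods fail, replace a third to half of the DOPE with DOPC and report the changed composition.

Use pipettes of 5 to 8 µm inner diameter, and passivate both pipette and chamber, preferably with PLL-PEG, since cationic membranes stick to bare glass. Prestress each vesicle briefly at about 1 mN/m to pull out hidden folds, and limit evaporation and illumination during measurements.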